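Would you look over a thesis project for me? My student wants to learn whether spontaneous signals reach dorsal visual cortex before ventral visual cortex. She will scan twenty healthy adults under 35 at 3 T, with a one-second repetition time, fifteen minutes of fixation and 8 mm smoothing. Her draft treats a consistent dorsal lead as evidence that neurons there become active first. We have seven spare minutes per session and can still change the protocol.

Spend five of those minutes stimulating visual cortex all at once. In healthy adults this produces delays patterned much like resting delays, because the vascular response is slower in some places. A dorsal lead could thus appear without neurons firing earlier, even after global signal regression. Results aren't uniform across labs, so she needs her own comparison.

1. Present ten cycles of a wide-field, 6 Hz reversing checkerboard, 6 s on and 24 s off.
2. Select activated cortex (familywise p < 0.001, clusters over 10 voxels) and compute lags against its mean.
3. Detrend the fixation data, band-pass at 0.01–0.1 Hz and upsample to 0.18 s. Find each voxel's peak correlation with the gray matter mean within ±5.8 s, retaining r > 0.3.
4. Center the two maps in the activated cortex, correlate them and compare the dorsal–ventral difference in seconds.

She should anticipate a correlation of roughly 0.6. If the checkerboard also gives a dorsal lead of similar size, she should rewrite the draft to say that vascular timing plausibly accounts for it.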